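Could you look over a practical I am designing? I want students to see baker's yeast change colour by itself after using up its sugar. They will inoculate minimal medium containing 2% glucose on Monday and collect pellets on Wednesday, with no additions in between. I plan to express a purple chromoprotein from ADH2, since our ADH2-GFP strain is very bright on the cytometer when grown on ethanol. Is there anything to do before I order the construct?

Make SSA1 your leading candidate, because ADH2 may leave Wednesday's pellets pale. Yeast living on its own ethanol after a minimal glucose batch may reach only a few percent of the ADH2 expression you see in ethanol-grown cells. SSA1 rises as sugar disappears and peaks around day two. HXT7 would suit a Tuesday class.

Rehearse the exact timetable with SSA1, HXT7, ADH2 and TEF1 driving GFP, keeping the locus and terminator identical. Buffer the class medium with 100 mM MES. Sample early, every four hours around sugar exhaustion, and on through Wednesday, assaying glucose and ethanol too.

Read 5,000 to 10,000 cells straight away. Divide mean fluorescence by the square root of the product of mean forward and side scatter, and express this as a percentage above the same quantity in a GFP-free culture.

Try the chromoprotein behind the two that best combine a dim start with a bright finish, comparing growth and colour. The case for SSA1 is slim, and stress can activate it prematurely, so inspect Monday's pellets as well.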